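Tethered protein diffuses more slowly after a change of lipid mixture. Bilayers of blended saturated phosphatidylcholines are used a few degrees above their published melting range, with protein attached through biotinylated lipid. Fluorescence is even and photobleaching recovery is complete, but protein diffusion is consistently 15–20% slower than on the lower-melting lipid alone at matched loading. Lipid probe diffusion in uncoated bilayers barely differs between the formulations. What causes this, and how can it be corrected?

The likeliest cause is that the blend is still close enough to its transition for bound protein to induce small domains, probably gel, although the mechanism is uncertain. These are below optical resolution and the anchors detour around them through connected fluid, so diffusion slows while fluorescence stays even and recovery completes. Published melting ranges also usually describe bare vesicles, and a coated, supported bilayer can finish melting several degrees higher. Your uncoated lipid control would miss anything induced by protein.

To test this, image the blend by AFM at working temperature, before and about an hour after adding protein. Image the coated lower-melting lipid too, since similar features there would suggest protein clusters. Measure lipid and protein diffusion on coated bilayers of both formulations, at your usual temperature and 5 to 10°C warmer. If the gap closes on warming, run warmer or reduce the higher-melting fraction until protein diffusion is well within its plateau. Check the temperature at the sample, since an unheated immersion objective can cool it by a few degrees.

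If the gap persists, the protein may be engaging more anchors in the blend. Lower the biotinylated lipid to about 0.1 mol% or less, or use monovalent streptavidin as a test. Also confirm that matched loading means equal surface fluorescence, because equal added concentrations can give different crowding.

Where saturated chains aren't essential, POPC or DOPC avoids the transition altogether. Otherwise, report the measured diffusion for each formulation, as a difference this small may be tolerable if you don't need a single fluid phase.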